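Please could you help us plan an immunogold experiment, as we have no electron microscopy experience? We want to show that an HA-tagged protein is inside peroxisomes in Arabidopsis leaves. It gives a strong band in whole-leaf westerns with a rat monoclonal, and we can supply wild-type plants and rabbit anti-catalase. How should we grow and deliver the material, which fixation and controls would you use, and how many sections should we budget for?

I would use on-section labelling of lightly fixed leaf in LR White resin, done with an EM facility. Talk to them before sowing, and allow six to eight weeks for processing and a pilot.

Before committing, blot purified peroxisomes if you can, loading more for HA than for catalase. Some HA-tagged proteins are abundant in leaf extract yet scarce in peroxisomes despite being imported, possibly through degradation or export. If yours is barely detectable there, gold labelling may not rise above background.

1. Grow tagged and wild-type plants together for three to four weeks. Deliver them alive in pots, and sample three plants per genotype at the end of the night, when starch is low.

2. Cut 1 mm pieces under 4% formaldehyde with 0.1 to 0.25% glutaraldehyde in 0.1 M phosphate buffer, pH 7.2. Apply gentle vacuum until they sink, then fix for two hours at room temperature or overnight at 4 °C. Fix a second batch without glutaraldehyde in case HA is sensitive.

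3. Omit osmium, dehydrate in ethanol, infiltrate slowly and polymerise at about 50 °C. Collect 70 to 90 nm sections on nickel grids.

4. Block with 1% BSA, then try anti-HA at 1:10, 1:50 and 1:200, and anti-catalase at 1:100 to 1:1000. Label separately first, then together using cross-adsorbed anti-rat 10 nm and anti-rabbit 15 nm gold.

5. Use wild type with anti-HA as your key negative control. Also omit each primary in turn to check the secondaries. Catalase identifies the peroxisomes and confirms that labelling works.

6. Budget for three blocks per plant, sectioning the best one, and about 60 grids with two or three sections each. That gives 20 for optimisation and 40 for the experiment.

7. Image 20 to 30 peroxisomes per plant, chosen without regard to HA label. Compare gold per square micrometre over peroxisomes, chloroplasts, mitochondria and cytosol in both genotypes. Gold can lie 20 to 30 nm from its epitope, so score the rim separately.

A strong western does not guarantee labelling in resin, so try immunofluorescence on semithin sections first. If catalase works but HA fails, try a rabbit anti-HA on adjacent sections, then high-pressure freezing with Lowicryl embedding or Tokuyasu cryosections. Protease protection of isolated peroxisomes is a good independent fallback, provided you load enough to see the band. Absent label does not rule out import. If your protein carries a known small RNA, test whether that reaches peroxisomes only when the targeting signal is present.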